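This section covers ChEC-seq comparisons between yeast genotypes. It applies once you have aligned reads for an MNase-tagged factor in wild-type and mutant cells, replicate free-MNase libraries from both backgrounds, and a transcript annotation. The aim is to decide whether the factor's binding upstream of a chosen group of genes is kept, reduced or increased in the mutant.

1. Compare fusion and free-MNase levels by western, and overlay depth-scaled controls. Mutations can alter the control's expression and cutting, so dividing by it can invent binding changes. If either check differs, continue below.
2. Confirm that the factor avoids gene ends and that the mutation does not selectively change their accessibility, because these nucleosome-depleted sites will be your background.
3. Sum 500 bp upstream of each transcription start (U) and 500 bp centered on the same gene's transcription end (T). Take both from one library so that enzyme dose and digestion match. This is the essential step.
4. Convert to counts per million and average agreeing replicates. Exclude very low T values, which destabilize ratios.
5. Calculate E = log2(U/T), then mutant E minus wild-type E, to measure the change in enrichment.
6. Report E for free MNase on its own, since subtracting it would bring the control's changes back in. If it shifts as much as the fusion, make no binding claim.
7. Draw conclusions for predefined gene sets and verify key ones by ChIP, because validation is sparse and does not extend to individual genes.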